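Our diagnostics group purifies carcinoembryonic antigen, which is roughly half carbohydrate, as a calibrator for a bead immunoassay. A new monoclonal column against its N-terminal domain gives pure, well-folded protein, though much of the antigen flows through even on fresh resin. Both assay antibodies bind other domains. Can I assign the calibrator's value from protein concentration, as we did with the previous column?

Check its reactivity first. Your column may be keeping particular glycoforms, and these can bind antibodies differently even in distant domains of well-folded protein. Equal mass therefore need not give equal signal.

Pass one starting pool separately over the old column, the new one and a less selective reference. Finish them identically, then compare each assay antibody's binding at matched antigen amounts, quantified without antibodies. Choose the column that preserves both epitopes. This effect is known from HIV-1 Env, so your comparison must establish whether it affects your antigen, and how much.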